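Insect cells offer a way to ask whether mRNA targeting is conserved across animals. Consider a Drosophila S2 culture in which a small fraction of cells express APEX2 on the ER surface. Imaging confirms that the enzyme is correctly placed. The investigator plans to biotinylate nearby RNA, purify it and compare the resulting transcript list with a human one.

Such data arise when peroxide drives the enzyme to convert a biotin probe into short-lived radicals that tag neighboring RNA. With few expressing cells, tagged material is scarce, and borrowing the 0.5 mM dose from proteomics makes it scarcer.

Begin instead with 5 mM biotin-aniline, which improves recovery without evident spatial blurring and is itself well tolerated. The choice of probe matters: equally concentrated biotin-phenol gives stronger protein blots but collects considerably more RNA from elsewhere in the cell.

Load for 30 minutes, using the insect culture's normal temperature in place of 37°C. Add 1 mM peroxide for 10 seconds, then wash three times with 10 mM ascorbate, 10 mM azide and 5 mM Trolox. Proceed directly to extraction, DNase treatment and streptavidin capture.

These conditions come from human HEK293T cells and need checking in fly cells. Measure input-normalized recovery of a secretory mRNA and a nuclear-retained RNA by RT-qPCR at both doses. Retain 5 mM if secretory recovery increases and the secretory-to-nuclear ratio is preserved. Define the final list against identically labeled cytosolic APEX2.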